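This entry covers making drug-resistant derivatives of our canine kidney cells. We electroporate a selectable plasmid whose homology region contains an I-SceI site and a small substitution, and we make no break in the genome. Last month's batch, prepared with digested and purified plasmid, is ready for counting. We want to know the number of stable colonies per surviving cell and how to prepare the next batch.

1. Try circular donor with nuclear-localized I-SceI expression. Digesting beforehand can reduce colonies roughly threefold and sacrifice targeted clones.
2. Run digested donor and uncut donor without nuclease alongside, equalizing DNA with empty vector. The penalty rests on one human line, and linearization often helps elsewhere.
3. Plate about 500 cells unselected per condition, since survival varies. Choose the preparation by comparing colonies / (cells plated × plating efficiency) and checking both junctions.
4. Keep the substitution about 1 kb from the cut, and sequence it, because nearby edits often disappear.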